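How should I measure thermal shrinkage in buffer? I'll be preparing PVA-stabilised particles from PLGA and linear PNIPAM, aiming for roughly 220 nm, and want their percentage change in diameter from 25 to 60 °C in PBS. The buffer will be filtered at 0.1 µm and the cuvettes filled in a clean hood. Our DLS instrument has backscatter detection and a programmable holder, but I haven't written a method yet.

Accepted answer: Dust is the usual enemy in DLS, and your filtering and clean filling should take care of it. The harder issue is that your particles are held together without crosslinks and will be taken through a phase change. Such assemblies needn't find a unique final state. What you measure can depend both on how quickly they got there and on what they have done since.

In water, these blends give smaller hot particles the faster they pass 32–35 °C, possibly through more plentiful nucleation, and waiting doesn't seem to remove the difference. A slow staircase can thus conceal almost the whole response. In PBS, free PNIPAM can also keep aggregating for hours, reaching micrometre sizes. Whether PVA protects your blend from that is untested, but a drawn-out method could suggest no shrinkage, or even growth.

Because heating rate determines the hot size and salt may then enlarge it, heat quickly and read promptly. Collect five readings about ten seconds apart at 25 °C. Drive the sample straight to 60 °C, at 10 °C/min or better, and start five more after about 30 seconds. Do the same in water at an identical concentration, where a steady size alongside a rising one in PBS would point to aggregation. Check recovery at 25 °C, and use fresh aliquots if it fails in buffer. Map the transition separately with 1 °C steps. Whenever you quote the percentage, include the achieved heating rate, weighting, medium and time since heating.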